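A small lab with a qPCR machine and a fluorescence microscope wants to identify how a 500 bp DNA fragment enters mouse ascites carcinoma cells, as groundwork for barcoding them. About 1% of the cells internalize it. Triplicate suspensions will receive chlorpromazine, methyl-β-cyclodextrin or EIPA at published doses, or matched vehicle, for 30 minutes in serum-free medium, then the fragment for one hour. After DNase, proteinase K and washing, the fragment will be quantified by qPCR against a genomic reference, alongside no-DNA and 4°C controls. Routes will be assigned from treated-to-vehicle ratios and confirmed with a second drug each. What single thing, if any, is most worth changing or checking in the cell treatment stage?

Let's start with what the qPCR measures, which is DNase-resistant fragment per genome across the whole suspension. Surface-bound DNA is addressed by the digestion, washing and 4°C control, and contamination by the no-DNA control. The genomic reference corrects for general cell loss. The inhibitors are imperfectly specific, but a second drug helps with that, provided the two don't share an artifact.

Now we consider that about 1% of the cells supply our signal. Chlorpromazine disrupts membranes at concentrations not far above those that inhibit endocytosis, especially without serum to bind it. Methyl-β-cyclodextrin extracts membrane cholesterol, and EIPA disturbs intracellular pH. Doses published for other cells or media tell us little about what these cells will tolerate through pretreatment and uptake.

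Could DNase remove the problem? It should digest much of the fragment in cells that stay permeable, but cells that leak and reseal could protect it, and even a small number would rival our 1%. Conversely, if a drug damages the cells that normally internalize DNA, they stop taking it up or expose it to DNase, and we read that as inhibition. Neither vehicle nor cold controls reproduce this damage, and a second toxic drug could appear to confirm it.

We can check this with the microscope. We run a short dilution series of each drug, including the confirmatory ones, through the full serum-free schedule with propidium iodide present so that transient leaks also register. We count both recovered cells and stained cells, scoring a couple of thousand per condition, because a routine result of 95% viability could hide a damaged population larger than the one we care about. This cannot exclude selective harm to the rare cells, but it will expose plainly damaging doses.

The risk most worth addressing is that drug toxicity will masquerade as an uptake route, so we do that membrane-integrity titration first and use the highest doses that leave staining and recovery at vehicle levels.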